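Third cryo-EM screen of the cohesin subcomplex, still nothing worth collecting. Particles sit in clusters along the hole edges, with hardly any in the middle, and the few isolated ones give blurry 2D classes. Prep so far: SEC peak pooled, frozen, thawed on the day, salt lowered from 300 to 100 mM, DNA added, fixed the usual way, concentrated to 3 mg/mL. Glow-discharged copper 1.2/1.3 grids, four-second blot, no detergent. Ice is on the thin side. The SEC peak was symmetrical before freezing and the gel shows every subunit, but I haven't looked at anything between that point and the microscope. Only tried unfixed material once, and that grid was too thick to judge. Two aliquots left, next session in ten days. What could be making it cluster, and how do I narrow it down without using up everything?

Most likely the complex aggregates before it reaches the grid. My first suspect is the drop to 100 mM salt with DNA, which can bridge complexes, followed by fixation and concentration that lock in the clumps. Next is thin ice pushing particles to the edges, with air-water interface damage blurring the classes. Freeze-thaw damage comes third.

You don't say what the usual fixation is. If it is glutaraldehyde in the tube, especially unquenched, it becomes a leading suspect itself. So does the 1% formaldehyde used on cells, which can aggregate purified proteins and disrupt their assemblies within minutes, though dilute samples may suffer less.

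1. Thaw one aliquot and reserve the other. Take a microlitre or two after thawing, salt reduction, DNA addition, fixation and concentration for mass photometry or negative stain. Compare concentrations before and after spinning to catch large aggregates. The first bad step is your target.

2. If it is bad on thawing, repeat SEC and use the peak fresh.

3. If salt or DNA triggers it, add DNA before lowering the salt, stop at 150 mM, and use a two- to threefold excess of the shortest duplex that binds.

4. If fixation triggers it, work at 0.1 to 0.3 mg/mL in HEPES. Try 0.5 to 1 mM fresh BS3 for 30 minutes at room temperature, which usually preserves overall shape, or else 0.05% glutaraldehyde for ten minutes on ice. Quench with 50 mM Tris. If you need formaldehyde, use 0.1% for 10 to 20 minutes, quench with 500 mM Tris and exchange the buffer before making grids. Material stuck in gel wells suggests overdoing it. GraFix is the fallback, but costs material.

5. If concentrating triggers it, stop near 0.5 to 1 mg/mL, or use about 0.1 mg/mL on graphene oxide or thin carbon.

6. If everything stays dispersed, change the grids. Blot for two to three seconds, with and without about 0.005% NP-40 or 0.05% octyl glucoside. Particles reaching the centres of thicker holes would implicate thin ice, which you can check in your existing images today.

Freeze the best condition and an unfixed control on the day of the tests, since grids keep. Use the second aliquot only once negative stain shows separate, intact particles.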